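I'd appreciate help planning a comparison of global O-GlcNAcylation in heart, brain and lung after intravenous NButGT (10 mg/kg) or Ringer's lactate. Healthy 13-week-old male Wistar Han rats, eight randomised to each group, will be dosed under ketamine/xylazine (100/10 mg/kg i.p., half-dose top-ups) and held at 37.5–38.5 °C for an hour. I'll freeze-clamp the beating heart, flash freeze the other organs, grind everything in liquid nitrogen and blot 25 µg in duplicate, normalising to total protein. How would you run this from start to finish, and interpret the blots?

Xylazine suppresses insulin release and raises blood glucose, which feeds the hexosamine pathway and could shift baseline O-GlcNAcylation. Both groups share that hour of anaesthesia, however, and NButGT inhibits O-GlcNAcase regardless of glucose supply, so a difference between them still reflects the drug.

Interleave the groups, inject equal volumes, apply the same top-up criteria and collect organs in a fixed order at 60 minutes. Lyse the frozen powder in cold buffer containing protease inhibitors and an O-GlcNAcase inhibitor such as Thiamet-G. Balance groups across gels, include a pooled reference, image total protein and probe with RL2 or CTD110.6, confirming specificity by competition with free GlcNAc.

Quantify whole lanes blind within the linear range, normalise and average the duplicates, giving eight values per group. Report fold change with a confidence interval for each organ, correcting tests for three comparisons. Expect stronger signal across many bands with NButGT, probably modest after one hour and varying by organ. That increase indicates O-GlcNAc accumulating because its removal has slowed.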